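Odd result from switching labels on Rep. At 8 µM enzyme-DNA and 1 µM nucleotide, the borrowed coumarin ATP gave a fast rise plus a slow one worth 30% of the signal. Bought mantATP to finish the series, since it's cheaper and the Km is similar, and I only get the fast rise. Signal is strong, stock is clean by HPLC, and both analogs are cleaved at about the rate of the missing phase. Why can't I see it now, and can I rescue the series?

Most likely the step still happens, but mantADP release hides it. If the diphosphate leaves quickly after cleavage, its fluorescence falls at the same rate as the slow rise, and losing about a third could cancel your phase. Coumarin ADP may stay bound, which a similar Km won't tell you. Alternatively, mant may simply not sense the step.

You can rescue the series, and I would go in this order:

1. Measure each diphosphate's binding to Rep-DNA. Plot observed rate against concentration (Kd = intercept/slope), and check the off-rate with an unlabeled ADP chase. The fraction retained is about [E]/([E] + Kd), so you want Kd well below 8 µM.
2. Repeat mantATP at your highest practical enzyme-DNA concentration. A returning slow rise supports masking.
3. Try exciting tryptophan at 290 nm and collecting above 400 nm, since energy transfer may reveal a change that direct excitation misses. Average several shots over five half-lives.
4. If that stays flat, get enough coumarin ATP to finish, which is the surest fix. At 1 µM final, 20 nmol covers roughly 100 shots of 200 µL before priming losses. Repeat your original condition first to confirm that the current enzyme still gives both phases.
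5. If you can't get more, measure mantATP cleavage at the remaining concentrations by acid quench and HPLC, and fit it together with the binding traces, including mantADP release in the model.

Keep mantATP for binding kinetics, but fit each analog separately, since labels can change the rate constants.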